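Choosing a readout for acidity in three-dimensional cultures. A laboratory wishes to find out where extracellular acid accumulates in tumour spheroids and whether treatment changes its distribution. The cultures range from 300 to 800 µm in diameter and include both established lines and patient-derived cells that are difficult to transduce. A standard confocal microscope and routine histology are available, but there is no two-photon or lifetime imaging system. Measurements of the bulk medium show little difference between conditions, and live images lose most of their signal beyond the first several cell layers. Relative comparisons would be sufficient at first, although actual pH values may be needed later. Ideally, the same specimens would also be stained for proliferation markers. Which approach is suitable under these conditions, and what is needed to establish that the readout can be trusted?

The best fit is a fluorescent pH-low insertion peptide (pHLIP), applied to live spheroids and imaged in cryosections. It inserts into cell membranes at low extracellular pH and needs no transduction, while sectioning removes the depth limit and allows Ki-67 or EdU staining of the same specimen.

A reasonable starting point is 2 µM pHLIP variant 3 carrying a pH-insensitive dye for 24 hours, added after treatment has taken effect. The long incubation lets retained peptide build up in the core despite limited penetration. Wash briefly and consistently, fix in 4% paraformaldehyde, cryoprotect and cut 10 µm sections. Avoid paraffin processing, and image before permeabilising or use adjacent sections until you know that the label survives detergent. Compare intensity against distance from the surface, in 20 µm bands, in equatorial sections of size-matched spheroids, using about ten per condition in three independent cultures.

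The main thing to establish is that the signal reflects acidity rather than penetration or trapping. In large, minimally necrotic spheroids, expect a moderate rim of adsorbed peptide, a trough at roughly 50 to 100 µm and a much brighter core. This pattern may not hold in every culture, so check each against the non-inserting control K-pHLIP, and count as acidic only the region where pHLIP rises and the control does not. Confirm pH-dependent labelling of each cell type in monolayers held between pH 6.2 and 7.4. Then show that stronger buffering reduces the interior signal in spheroids, and that acidified medium raises rim labelling above the control. Unlabelled spheroids give the autofluorescence. Exclude necrotic regions, and check whether treatment changes size or cell death. CA9 staining is useful support, but it mainly reports hypoxia.

The result is a relative map accumulated over the labelling period, so it cannot provide actual pH values or follow rapid changes. For values, use a pH microelectrode on parallel live spheroids, probably through a collaborator. A cell-impermeant ratiometric dye such as SNARF, calibrated on your confocal, is simpler but only covers the outer layers. Genetically encoded surface sensors suit time courses in the established lines, with the same depth limit.

Pilot one line at about 500 µm, since the smallest spheroids may have little gradient and the largest will often be necrotic. If the core is dim, vary incubation time and size to distinguish poor delivery from weak acidification.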